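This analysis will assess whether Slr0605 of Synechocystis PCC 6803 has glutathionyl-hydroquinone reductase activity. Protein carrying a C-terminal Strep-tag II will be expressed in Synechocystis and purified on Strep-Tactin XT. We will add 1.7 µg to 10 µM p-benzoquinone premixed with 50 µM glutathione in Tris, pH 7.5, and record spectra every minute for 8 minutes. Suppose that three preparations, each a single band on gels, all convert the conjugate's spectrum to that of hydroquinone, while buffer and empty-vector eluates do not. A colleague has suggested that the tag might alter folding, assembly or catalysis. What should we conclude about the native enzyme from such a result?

Benzoquinone reacts rapidly with glutathione to form glutathionyl-hydroquinone, so the premix should contain about 10 µM conjugate and 40 µM free glutathione. The reductase reaction needs one further glutathione per conjugate, yielding hydroquinone and glutathione disulfide, so there is enough for complete conversion. The inactive buffer control excludes appreciable spontaneous conversion over the eight minutes.

A tag can disturb folding, assembly or catalysis, but the direction of that effect matters. Such disturbances usually reduce activity or shift kinetic constants, which would make a negative result hard to interpret. To undermine this positive result, an eight-residue peptide with no cysteine would have to confer thiol-dependent cleavage of a carbon–sulfur bond on a protein that otherwise lacks it. That is very unlikely. A change in rate is plausible, but would not alter the qualitative conclusion.

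A co-purifying host enzyme is the other possibility. The empty-vector eluates exclude one that binds the resin independently, leaving only a contaminant carried by Slr0605 itself. Assuming a subunit of roughly 35–40 kDa and a 1 mL assay, 1.7 µg is about 45 pmol acting on 10 nmol of substrate, or around 200 turnovers. That is an undemanding task for the main protein. A contaminant at 1% would need some 20,000 turnovers, roughly 40 per second, while also associating specifically with Slr0605 in all three preparations. This is possible, but a much less likely explanation.

The result would support the conclusion that Slr0605 has glutathionyl-hydroquinone reductase activity, and that the native enzyme very probably does too. Untagged protein is not needed for that claim. Any measured rates should be reported as those of the tagged protein, and the enzyme's physiological substrate and role in the cell remain separate questions.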